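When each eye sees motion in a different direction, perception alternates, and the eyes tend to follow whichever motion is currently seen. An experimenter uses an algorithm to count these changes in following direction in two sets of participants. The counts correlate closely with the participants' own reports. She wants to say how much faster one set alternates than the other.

Suppose someone truly switches T times per minute. The algorithm registers a proportion h of those switches, while noise contributes f extra events per minute. The expected reading is

M = hT + f.

The error is then M − T = f − (1 − h)T. It is positive below T = f/(1 − h) and negative above, so slow switchers are overcounted and fast ones undercounted. Nothing here requires brief percepts to be missed preferentially. Correlation cannot reveal the distortion, because it ignores scale and offset.

For two sets sharing h and f, subtraction leaves only the fraction h of the real gap. Inverting gives

T2 − T1 = (M2 − M1)/h and T2/T1 = (M2 − f)/(M1 − f).

To obtain h and f, take the slope and intercept of algorithm rate against reported rate in each set. Confirm them using physical reversals, since report noise also lowers the slope. If the sets have different errors, the gap could even be exaggerated, so calculate T = (M − f)/h separately.

This model is plausible but lightly tested. Check that corrected rates match reference rates in held-out recordings.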